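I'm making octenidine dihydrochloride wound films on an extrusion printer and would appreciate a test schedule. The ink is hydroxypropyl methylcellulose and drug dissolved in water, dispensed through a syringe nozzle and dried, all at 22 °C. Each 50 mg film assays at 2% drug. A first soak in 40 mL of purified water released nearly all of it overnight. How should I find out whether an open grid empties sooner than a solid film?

Keep your medium and add earlier sampling times. The concern with printed octenidine comes from melt processing near 220 °C, after which the drug may dissolve so poorly that water hides differences between designs. Your entire process runs at 22 °C, so the ordinary salt's solubility applies, as the overnight soak supports. You have no need for surfactant or a heated reference powder.

Weigh at least three films of each design and immerse each in 40 mL water at 37 °C, shaking at 100 rpm. Take 1 mL after 10, 20 and 40 minutes and after 1, 2, 4, 8 and 24 hours, topping up with warm water each time. Measure at 280 nm with standards in water, and subtract the signal from drug-free films.

The fraction released is (CₙV + vΣCᵢ)/M. Here Cₙ is the latest concentration, V is 40 mL, v is 1 mL, ΣCᵢ sums the earlier concentrations and M is the assayed content, about 1 mg. If the grid's curve rises earlier by more than the replicate scatter, you can read that as faster release.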